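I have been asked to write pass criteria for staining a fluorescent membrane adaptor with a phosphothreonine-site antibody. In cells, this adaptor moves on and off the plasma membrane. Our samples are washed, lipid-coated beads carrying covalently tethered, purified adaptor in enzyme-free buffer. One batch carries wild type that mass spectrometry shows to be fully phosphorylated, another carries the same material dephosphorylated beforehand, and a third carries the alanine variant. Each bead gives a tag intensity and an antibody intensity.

My first question is whether the protein I can see is the protein this antibody can bind. In a living cell I could not assume that. If phosphorylation sent the adaptor away from the membrane and a phosphatase soon reset it, the bright rim could be unstained in a perfectly good run. I would then try trapping the departing pool, and perhaps use an aspartate variant, if the antibody recognized it, as a permanent epitope.

These beads allow none of that turnover. The phosphorylated molecules are tethered in place, with no enzyme to strip them and no other compartment to enter. The tag and the epitope have to be on the same surface.

I will therefore use phosphorylated wild type as the positive, and the dephosphorylated and alanine beads as negatives. I will stain them together, image at identical settings, subtract the signal from bare beads, and divide antibody intensity by tag intensity. Independent runs will give me the cutoff between the groups. Blank wild-type beads or brightly stained negatives will mean that the run has failed.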